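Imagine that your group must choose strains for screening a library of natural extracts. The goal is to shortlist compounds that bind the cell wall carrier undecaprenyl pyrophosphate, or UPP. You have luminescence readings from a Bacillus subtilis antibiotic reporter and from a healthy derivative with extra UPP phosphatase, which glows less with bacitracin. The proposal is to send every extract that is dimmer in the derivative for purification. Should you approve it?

That whole shortlist rests on dimness being specific to UPP. Yet overproducing the phosphatase can take away something like half the response to drugs with other targets too, while the cells divide and survive normally. You could spend months purifying the wrong compounds.

Think about what target abundance ought to change. When a sensor sees a drug-target complex, having more target lets less drug do the same job. So build a strain lacking the main phosphatase, BcrC. Accumulation may separate your candidates more sharply than depletion.

Give that strain and its parent a dilution series, staying below growth inhibition and reaching saturation where you can. Set each curve's own floor to zero and ceiling to one hundred, and fit the dose that gives fifty. That is the EC50. Prioritize extracts whose EC50 falls in the mutant, provided that known lipid II binders show no such fall. Binding itself still needs a separate assay.

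Now, this has not worked consistently in everyone's hands. Before committing the library, see for yourselves whether bacitracin shifts and mersacidin stays where it was.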